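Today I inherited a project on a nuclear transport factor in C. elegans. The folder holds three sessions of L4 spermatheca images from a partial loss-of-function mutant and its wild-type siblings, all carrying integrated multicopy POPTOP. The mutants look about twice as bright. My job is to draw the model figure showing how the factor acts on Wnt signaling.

Ordinarily I would draw an inhibitory bar, but losing the activator LIT-1 gives much the same brightening here. This array can follow nuclear POP-1 upward, so failed export could masquerade as stronger signaling. I need GFP::POP-1 images from the spermatheca, plus seam counts as indirect evidence of fate. Excess nuclear POP-1 and under 16 cells per side would favor a tentative activating arrow. Without such support, I will draw a question mark. Since experience differs across labs, I will also test our array in temperature-sensitive lit-1 animals warmed for their last day.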